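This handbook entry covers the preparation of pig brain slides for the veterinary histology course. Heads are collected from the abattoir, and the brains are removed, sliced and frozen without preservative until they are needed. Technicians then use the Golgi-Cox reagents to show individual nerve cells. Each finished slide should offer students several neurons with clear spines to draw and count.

1. Immerse barely thawed 3 mm slices in prechilled stain, because unfixed brain digests itself as it warms.
2. Keep sealed jars in ice water in darkness. Ordinary bench incubation may forfeit most stainable neurons and many spines.
3. Continue for 30 days, since cold slows filling. Replace with chilled stain on days 1, 8, 15, 22 and 28.
4. Accept slightly shorter visible dendrites in return for more cells.
5. Compare your first batch with a matched bench-stained slice, because the evidence is limited and comes from human brain.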